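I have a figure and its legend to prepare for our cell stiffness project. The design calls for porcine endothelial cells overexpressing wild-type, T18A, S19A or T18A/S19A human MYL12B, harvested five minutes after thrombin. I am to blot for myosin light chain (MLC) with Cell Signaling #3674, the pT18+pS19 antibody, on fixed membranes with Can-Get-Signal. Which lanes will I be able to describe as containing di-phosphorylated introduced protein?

If I copied the antibody's label into the legend, I would give S19A one phosphate too many. It keeps its T18 phosphate, which is all #3674 needs to detect it on a blot. I should expect introduced bands for wild type and S19A, and none for T18A or the double mutant.

Why, then, does the antibody look di-specific in native lysates? My guess is that it leans mostly on pT18 while native singly phosphorylated MLC mostly carries pS19, though the alanine could instead be making binding possible.

What my legend needs is a direct count. I will add a vector sample to mark endogenous MLC, then run a Phos-tag panel beside the ordinary one. A total-MLC blot will show the zero, one and two phosphate positions from the bottom up, and a parallel #3674 blot will show which of them react.

If S19A reacts at the middle position and T18A/S19A does not, I will write "phosphorylated at T18 only" for that lane and call only wild type's top band di-phosphorylated.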